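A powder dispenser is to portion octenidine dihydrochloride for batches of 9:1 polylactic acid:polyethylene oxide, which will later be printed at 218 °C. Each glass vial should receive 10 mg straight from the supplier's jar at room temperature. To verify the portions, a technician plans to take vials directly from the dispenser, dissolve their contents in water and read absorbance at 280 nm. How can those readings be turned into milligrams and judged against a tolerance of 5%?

A hasty calculation that omitted the dilution factor would make a correctly filled vial look almost empty. The choice of water, though, is right.

Water does understate releasable octenidine once the drug has been printed in this blend at 210–220 °C. Those prints release almost none into water and nearly all within three days into 2 wt% Tween 20, a surfactant. The sampled powder has met neither heat nor polymer. It is still the purchased, water-soluble salt, so the ordinary derivation applies.

1. Let a vial hold a mass m. Wash its contents into a volumetric flask, dissolve them and make up to a volume V with water. The concentration is m / V. For 10 mg in 100 mL, that is 0.1 mg/mL.

2. Dilute a portion by a factor D to bring it into the instrument's working range. The cuvette now holds a concentration c = m / (V × D). A twentyfold dilution of a correct portion gives 0.005 mg/mL.

3. In the linear range, absorbance rises in proportion to dissolved drug. Thus A = A₀ + k × c, where A₀ is the water blank and k is the calibration slope. Obtain k from independently weighed standards in water, using the same path length.

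4. Rearrange to get c = (A − A₀) / k.

5. Equate the two expressions for c. This gives m = V × D × (A − A₀) / k. With V in millilitres and k in absorbance per mg/mL, the answer is in milligrams. Leaving out D in this example would make it twenty times too small.

6. Apply the tolerance. Five percent of 10 mg is 0.5 mg.

Run the assay in water as planned, and accept portions between 9.5 and 10.5 mg.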